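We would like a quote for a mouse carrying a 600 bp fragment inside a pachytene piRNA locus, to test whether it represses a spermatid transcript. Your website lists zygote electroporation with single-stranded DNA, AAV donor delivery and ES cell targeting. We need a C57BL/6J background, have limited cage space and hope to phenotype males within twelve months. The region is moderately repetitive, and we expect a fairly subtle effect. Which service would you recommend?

I'd recommend AAV donor delivery with Cas9 electroporation, directly in C57BL/6J zygotes. Your fragment fits easily with homology arms of about 500 to 800 bp, and correct insertion is generally more efficient than with electroporated single-stranded DNA of this length, so there are fewer litters to house.

Single-stranded DNA becomes attractive if the repeats leave room only for short arms of around 100 bases, although partial insertions are more of a concern. ES cell targeting is the fallback if zygote editing fails or the site needs extensive screening. It lets you validate clones before making mice, but chimera breeding would probably break your deadline, and many B6 ES lines are 6N.

Place the insert in a unique stretch with abundant piRNA production, clear of the promoter and oriented to yield piRNAs antisense to your target. Ask for the quote to include long-range PCR from outside both arms, sequencing across the allele and donor copy counting by ddPCR in N1 animals. AAV can integrate as concatemers that pass junction PCR.

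Allow roughly three to four months to obtain founders, six to seven for N1 pups, and eleven to twelve for adult males of the next generation. Homozygotes are therefore possible, with little slack. Since the insert should act in trans, check piRNA production and target levels in spare heterozygous N1 males at around month nine.

For a subtle effect, keep two independent founder lines and expand one, comparing littermates from heterozygous intercrosses. Eight to ten males per genotype is a reasonable starting estimate, to be refined from the N1 data. Only one pup in eight will be a homozygous male, so that means about 80 pups, with early genotyping to save cages. Use sorted spermatids and measure both RNA and protein.

For a firm quote, please send the locus coordinates, insert sequence and cage allowance, and say whether you want founders or validated N1 mice. With your space limits, I'd choose N1 mice.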